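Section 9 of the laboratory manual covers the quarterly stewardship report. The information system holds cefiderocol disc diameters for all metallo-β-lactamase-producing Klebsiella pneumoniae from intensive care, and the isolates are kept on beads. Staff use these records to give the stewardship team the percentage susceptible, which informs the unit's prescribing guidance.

A percentage taken straight from these records could make a useful drug look largely inactive, because discs can greatly overcall resistance in these organisms.

1. Retrieve every isolate within or below the area of technical uncertainty, since even the smaller zones may be mostly susceptible.
2. Test each by iron-depleted broth microdilution, which controls the iron that affects uptake. Count ≤2 mg/L as susceptible, checking current breakpoints.
3. Add these to the clearly disc-susceptible isolates, divide by all isolates tested, and state the method.
4. Label any earlier figure a provisional lower estimate, because error rates vary locally.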